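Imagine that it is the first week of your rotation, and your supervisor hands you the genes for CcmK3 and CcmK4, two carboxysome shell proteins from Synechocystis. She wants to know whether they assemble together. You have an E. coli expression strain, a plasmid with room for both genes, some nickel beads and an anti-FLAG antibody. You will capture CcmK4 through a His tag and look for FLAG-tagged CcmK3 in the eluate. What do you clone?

Most people would tag both C-termini, and would get a faint band that understates the association. CcmK4 tagged there appears to be proteolysed, and tags on matching ends give a weaker partner signal. So put His on CcmK4's N-terminus and FLAG on CcmK3's C-terminus. Judge the band against His-tagged CcmK4 co-expressed with FLAG-tagged CcmK4, expecting yours to be clear but weaker. This advice comes from qualitative blots of this pair. With unfamiliar paralogs, co-express all four tag placements beside that kind of control, and commit to the one giving plenty of intact bait and the most partner.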